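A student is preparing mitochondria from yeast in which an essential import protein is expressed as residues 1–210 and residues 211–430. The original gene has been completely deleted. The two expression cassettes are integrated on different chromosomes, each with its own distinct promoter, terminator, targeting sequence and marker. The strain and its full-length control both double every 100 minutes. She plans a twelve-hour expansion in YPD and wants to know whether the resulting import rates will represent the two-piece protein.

A hasty verdict would reject her YPD culture and demand double selection, mistaking this strain for one that readily regains its intact gene. Following how revertants accumulate shows why that is unnecessary.

First, a revertant must arise. When two plasmids carry overlapping halves, homologous recombination through the shared segment can join them. Viability then no longer requires both plasmids, which is why such strains need continuous selection for both markers.

Second, the revertant must spread. Over time t, revertants multiply by 2^(t/Tr) and split cells by 2^(t/Ts), where Tr and Ts are their doubling times. Their ratio therefore changes by 2^[t(1/Tr − 1/Ts)].

Her fragments meet without overlapping, so there is no shared segment to recombine through. The cassettes are chromosomal, so there is no plasmid to lose. Taking the control's doubling time for Tr also gives Tr = Ts, making the enrichment 2^0 = 1.

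She should grow both strains in YPD as planned, harvest in logarithmic phase and interpret the import rates as those of the two-piece protein.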